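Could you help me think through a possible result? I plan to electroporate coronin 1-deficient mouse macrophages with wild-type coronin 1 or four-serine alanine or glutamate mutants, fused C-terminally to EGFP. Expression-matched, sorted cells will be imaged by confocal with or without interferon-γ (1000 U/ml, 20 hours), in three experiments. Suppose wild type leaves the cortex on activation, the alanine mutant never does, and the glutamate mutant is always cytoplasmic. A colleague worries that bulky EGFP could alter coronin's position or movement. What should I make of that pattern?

I'll start with the tag. EGFP adds about 27 kDa beside the C-terminal coiled coil that trimerises coronin 1, so it could plausibly disturb assembly, cortical binding or kinase access. But in this pattern the wild-type fusion both reaches the cortex and leaves on activation, with no endogenous coronin to carry it along. All three constructs bear the same tag at matched expression. To create the differences, EGFP would have to act selectively on each variant in just the directions that phosphorylation predicts, which seems unlikely.

Next I wonder about handling. Electroporation and sorting stress macrophages, and plasmid DNA can trigger type I interferon. If that activated them enough to matter, though, wild type would already have left the cortex without interferon-γ. Its resting cortical position answers that worry.

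The glutamate mutant gives me slightly more pause, because misfolding or release of free EGFP could also produce cytoplasmic fluorescence. Most of the protein would have to be affected to erase the cortical rim. The alanine mutant shows that these positions tolerate some substitution, and I'd only suspect damage if the images showed coarse aggregates or the strong nuclear signal typical of free EGFP.

So I would take the pattern at face value. One or more of these serines is required for interferon-γ-induced departure from the cortex, and negative charge at these sites is enough to keep coronin 1 off it. That strongly supports phosphorylation-driven relocation, although imaging does not measure phosphorylation itself. Your wild-type fusion's behaviour is the answer to your colleague.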